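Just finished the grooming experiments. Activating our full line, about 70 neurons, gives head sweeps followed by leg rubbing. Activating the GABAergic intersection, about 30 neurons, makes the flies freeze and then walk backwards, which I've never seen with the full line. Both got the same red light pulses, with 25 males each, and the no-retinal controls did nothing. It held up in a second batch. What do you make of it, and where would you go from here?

The repeat and the no-retinal controls make chance or a light response unlikely, so I think the result is real. But with a behaviour the full line never gives, I'd first ask whether the responsible cells belong to your line. An intersection is a different genotype and can label cells outside the parent pattern, so your 30 aren't necessarily among the 70.

Image the opsin's own tag in the brains and nerve cords of both behavioural genotypes, comparing cell positions and projections. Look particularly for moonwalker descending neurons, two per side, which drive backward walking. Stain both for GABA too, since clearly more labelled GABA-positive cells in the intersection would suggest outside labelling. If you find extra cells, check for leak in controls lacking FLP or one hemidriver, and rebuild with another reporter or an independent Gad1 or VGAT reagent.

There are two other good possibilities:

- Other neurons in the line may mask what the GABAergic ones do alone. Competing motor programmes suppress one another, so grooming could simply win when all 70 fire.
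- The same light may drive the shared cells differently because opsin levels differ. Try five intensities over roughly a tenfold range in both genotypes. Backing in the full line, or grooming in the intersection, would point to activation strength.

Since you already have the flies, run the light series and dissect them afterwards. If both checks are clean, I'd go on in this order:

- Activate the non-GABAergic cells, using a cholinergic intersection as an approximation once it passes the same anatomical check. Masking predicts that they will still drive grooming.
- Silence the GABAergic intersection with GtACR1 or Kir2.1, then test dust-induced grooming and retreat in a dead-end channel, alongside both parental controls. This tells you what the cells are normally needed for.
- Activate the intersection while blocking moonwalker neurons through an independent expression system. If backing disappears but freezing remains, the two are separable.
- Use sparse stochastic labelling, testing and dissecting flies individually, to find which cells matter.

Meanwhile, rescore your videos against light onset and offset. Backing that begins at offset suggests rebound from inhibition, which you can test by comparing one-second and ten-second pulses. Also look for a brief pause before the full-line flies groom, which could be the masked response showing through.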